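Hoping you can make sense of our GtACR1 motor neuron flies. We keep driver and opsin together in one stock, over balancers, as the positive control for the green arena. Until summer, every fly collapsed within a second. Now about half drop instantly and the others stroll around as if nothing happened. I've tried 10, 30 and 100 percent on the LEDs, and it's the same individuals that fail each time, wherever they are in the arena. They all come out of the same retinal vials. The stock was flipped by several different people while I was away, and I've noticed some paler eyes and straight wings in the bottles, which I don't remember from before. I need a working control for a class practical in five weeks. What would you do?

I'd rebuild the control now by crossing the original driver and UAS-GtACR1 lines. Your stock has probably been contaminated or has lost its balancing, so some flies lack the driver or opsin. Paler eyes suggest fewer mini-white transgene copies, and straight wings mean CyO is missing, assuming that's your balancer. The same flies failing at every intensity on shared food argues strongly against light or retinal.

If you don't have clean parental lines, borrow or order them today. Set up several crosses with about ten virgins and five males each. At 25 °C you'll have adults in 10 to 12 days. Select those without balancer markers, feed them 0.5 to 1 mM retinal food for three days in the dark, and test. Set the larger class crosses about 18 days before the practical.

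For a quick check today, sort 50 flies by response and score eyes and wings, comparing the same sex and similar ages. Pale eyes concentrated among the walkers would support transgene loss.

As a fallback, breed from responding virgins and males in single pairs, keep the best families, and prescreen their offspring a day or two before class. Brief silencing is reversible, so you can use those same flies, though they may not breed true. Afterward, rebuild the balanced stock and keep a separate copy that only one person flips.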